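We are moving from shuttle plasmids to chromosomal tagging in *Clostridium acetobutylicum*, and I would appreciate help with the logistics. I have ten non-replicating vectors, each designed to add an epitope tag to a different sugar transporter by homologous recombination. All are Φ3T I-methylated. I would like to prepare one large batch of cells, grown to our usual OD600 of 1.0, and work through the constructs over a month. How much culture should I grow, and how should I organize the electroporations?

Your vectors cannot replicate, so every colony requires both DNA entry and a rare recombination event. Cells taken at OD600 1.0 can serve well for shuttle plasmids yet leave these plates empty. Take them at 0.2–0.25 instead, and obtain the biomass through volume.

1. Start a dilution series the evening before in 2×YTG, anaerobically at 37°C. Next morning, put 50 mL of a vigorous culture into 1,550 mL.
2. As soon as OD600 reaches 0.2–0.25, centrifuge for 10 minutes at 4°C and 5,000 × g.
3. Wash twice, sharing 1,200 mL and then 450 mL of buffer among the pellets. Use ice-cold anaerobic 270 mM sucrose with 5 mM Na₂HPO₄ and 5 mM NaH₂PO₄, pH 7.4.
4. Resuspend in the culture volume divided by 200, which is 8 mL. Add DMSO to 10% and freeze 590 µL portions at −80°C. This covers ten constructs plus controls.
5. For each construct, thaw a portion on ice for 20 minutes. Add 10 µg or more of DNA and rest it for two minutes in a 4 mm cuvette on ice.
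6. Electroporate using 2.0 kV, 25 µF and infinite resistance.
7. Flush with 1 mL of warm 2×YTG into a further 9 mL, and allow four hours or longer at 37°C.
8. Spin at room temperature, resuspend in 0.5 mL and spread it all on selective clostridial growth medium. Expect only ten or twenty integrants even from good cells, and confirm their junctions by PCR.

This has not worked equally well in every laboratory, so test one portion first with a methylated replicating plasmid, plating tenfold dilutions. Efficiency is the count divided by both the micrograms used and the fraction plated. Hope for around a million per microgram, and recheck harvest density and methylation if you get thousands. Frozen cells are said to last eight weeks, but repeat the control late in your month to verify that yours remain competent.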